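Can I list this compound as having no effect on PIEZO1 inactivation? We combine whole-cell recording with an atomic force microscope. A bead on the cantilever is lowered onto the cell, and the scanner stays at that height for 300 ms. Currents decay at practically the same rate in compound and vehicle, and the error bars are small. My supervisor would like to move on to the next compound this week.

Repeat the compound and vehicle comparison under cell-attached pressure clamp before you drop it. Holding scanner height does not hold force. The cell relaxes beneath the bead, and channels probably deactivate as the load falls, which can hide a large loss of inactivation. Small error bars cannot protect you from that.

Record at −60 mV in a high-potassium bath. Run 500 ms suction steps to about −80 mmHg in 5 mmHg increments, each preceded by a second at +5 mmHg, with time to recover. Choose three pressures near saturation and average peak over end-of-step current. A fall from around 5 towards 2 suggests impairment.

Since patches adapt as well, compare a rested −60 mmHg response with one delivered straight after 500 ms at −20 mmHg. Less suppression with the compound means more channels stayed available. Both measures must match vehicle before you call inactivation unaffected.

Published experience is mixed, so check your own cantilever deflection for falling force and see whether the two assays agree. For now, write only that indentation-evoked decay was not detectably changed.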